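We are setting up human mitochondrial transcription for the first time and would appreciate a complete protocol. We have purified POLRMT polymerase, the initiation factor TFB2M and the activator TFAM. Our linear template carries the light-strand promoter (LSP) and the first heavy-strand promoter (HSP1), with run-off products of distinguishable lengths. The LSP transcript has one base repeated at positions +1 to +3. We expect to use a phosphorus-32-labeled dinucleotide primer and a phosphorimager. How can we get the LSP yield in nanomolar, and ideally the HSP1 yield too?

The three identical bases at the LSP start should decide your primer. When the purified human machinery receives just one nucleotide there, a dinucleotide misbehaves. With the repeated nucleotide, it slips and gains extra copies. With the +4 nucleotide, it becomes a dead-end trimer equivalent to positions +2 to +4. Supplying that shifted trimer directly gives poor priming. The +1 to +3 trimer, by contrast, primes efficiently and specifically.

It is an open question whether the side products cost any run-off once all four nucleotides are present. The +1 to +3 trimer gives run-off from both your promoters, so use it for both, although it has no established advantage at HSP1.

1. Prepare the 5′-phosphorylated +1 to +3 trimer, labeled at that phosphate with phosphorus-32.
2. Make the reaction buffer with final concentrations of 10 mM HEPES (pH 7.5), 100 mM NaCl, 10 mM MgCl₂, 1 mM TCEP and 0.1 µg/µL BSA.
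3. Add 100 nM template, 10 µM trimer and all four nucleoside triphosphates at 500 µM.
4. Add TFAM, varying its concentration between tubes because too much inhibits. On a template with both promoters, LSP peaks around 300 nM and HSP1 around 1 µM, so bracket both values.
5. Add TFB2M to 1 µM, followed by POLRMT to 1 µM.
6. Incubate at 32°C for 5–15 minutes, stopping while product is still accumulating linearly.
7. Separate the RNA on a denaturing gel. Do not let unextended primer run off the bottom, since losing its counts would inflate your yield.
8. Measure each run-off band and the entire lane. Multiply total primer concentration by run-off counts, then divide by total lane counts. A band holding 1% of the lane would represent 100 nM RNA.

Only chains begun with the trimer carry label, so report each promoter's result as primed run-off at its best TFAM concentration.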